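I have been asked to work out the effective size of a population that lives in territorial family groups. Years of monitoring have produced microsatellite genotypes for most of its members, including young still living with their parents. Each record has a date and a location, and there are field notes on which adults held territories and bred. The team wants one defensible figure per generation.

The decision that matters most is to remove close relatives only within about one home range. Undispersed young crowd the sample with siblings, so some thinning is needed. Since sibship Ne varies inversely with sibling frequency, I might expect wider thinning to raise it further. In a near-census it can instead fall by a third or more. Support for this is limited to wolves, and the cause is untested, so I need to check it here.

My order of work will be as follows.

1. I'll split the records into periods of one generation.
2. I'll simulate pairs of known kinship from our allele frequencies and choose a first-degree relatedness threshold, such as 0.45.
3. I'll remove one member of each qualifying pair found within a home range of each other. For Central European wolves, that means 10-15 km.
4. I'll run full-likelihood COLONY with the appropriate mating system, keeping sample size of the same order as Ne.
5. I'll repeat at shorter and longer distances, reporting every estimate and sample size. If equally small random subsamples give a similar drop, sample size is a likely contributor. Differences between cutoffs must never be read as trends.
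6. I'll calculate demographic Ne = (kN − 1)/(k − 1 + V/k), where N counts territorial adults and k and V are the mean and variance of lifetime offspring that establish territories. Only completed lives count.
7. I'll favour the distance that follows this benchmark across periods, using each period's final years if the population is growing. Pack count is a rough substitute for European wolves, but other species need calibration.

For a linkage disequilibrium cross-check, I'll work within local genetic groups that fit inside a radius of twice the mean dispersal distance, since pooling can depress that estimate severalfold. If FST is below about 0.2, I'll sum them and look for rough agreement with COLONY.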